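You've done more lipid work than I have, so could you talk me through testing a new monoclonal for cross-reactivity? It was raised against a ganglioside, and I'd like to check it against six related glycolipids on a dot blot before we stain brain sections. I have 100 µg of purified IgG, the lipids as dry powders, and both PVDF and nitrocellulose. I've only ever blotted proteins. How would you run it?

I'd use nitrocellulose, which needs no alcohol pre-wetting. Dissolve the lipids in glass in chloroform/methanol (2:1, with a little water if needed), then dilute in chloroform/methanol/water (1:2:0.8). Using a glass syringe, spot 1 µL containing 10, 30, 100 and 300 pmol of each, including the immunising ganglioside and a solvent blank. Dry for an hour.

Block for an hour in 3% fatty-acid-free BSA in PBS. Avoid milk, which contains gangliosides, and Tween, which can strip them. Incubate with 1 µg/mL antibody in 5 mL blocker overnight at 4°C. Wash three times in PBS, add HRP secondary for an hour, wash again and develop with ECL. Run a secondary-only sheet alongside.

Blocking first can hide weak lipid binding, though that's uncertain for glycolipids on nitrocellulose. To check your negatives, put a duplicate dried sheet straight into fresh blocker containing the antibody, and image both together.

Confirm any cross-reactivity by glycolipid ELISA. For the brain, use frozen or vibratome sections without alcohol or Triton, which extract gangliosides.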